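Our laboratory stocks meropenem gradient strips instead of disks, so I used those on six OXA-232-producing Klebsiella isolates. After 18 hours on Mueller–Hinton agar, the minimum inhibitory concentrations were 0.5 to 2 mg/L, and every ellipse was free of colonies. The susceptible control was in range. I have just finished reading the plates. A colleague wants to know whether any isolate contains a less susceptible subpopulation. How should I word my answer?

Tell your colleague that it is undetermined until tomorrow. A strip, like a disk, reveals survivors only once they have grown into visible colonies, and in OXA-48-like producers that can take 40 hours.

Keep today's values as the minimum inhibitory concentrations. Photograph the ellipses, then give the same plates and the control another 22 hours at 37 °C. Compare each with its photograph, looking closely for even a few new colonies.

The control ellipse must stay empty, or the run needs repeating. That is your check on drug decay. In any repeat, add a disk with 10 µg meropenem plus 5 µg avibactam and hold it equally long. If that zone alone stays clear, growth probably depends on an avibactam-sensitive enzyme.

Report inner colonies of the same species as positive, with their time of appearance, and empty ellipses as "screen-negative at 40 hours". That timing rests on limited experience with disks, so check your strip findings by population analysis profiling before drawing firm conclusions.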